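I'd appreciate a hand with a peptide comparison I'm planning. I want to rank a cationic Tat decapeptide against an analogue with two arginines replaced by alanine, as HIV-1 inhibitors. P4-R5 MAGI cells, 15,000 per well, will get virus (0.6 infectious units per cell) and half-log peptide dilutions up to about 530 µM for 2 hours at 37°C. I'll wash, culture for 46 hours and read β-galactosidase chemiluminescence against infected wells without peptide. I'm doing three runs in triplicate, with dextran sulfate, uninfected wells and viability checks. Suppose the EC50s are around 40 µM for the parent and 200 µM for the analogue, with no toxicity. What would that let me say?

My first thought is whether the inoculum could overwhelm the peptide. I count 9,000 infectious units per well, perhaps ten to a hundred million particles as a rough allowance for noninfectious ones. Assuming 100 µL, 40 µM peptide supplies about 2 × 10¹⁵ molecules, so the virus cannot appreciably deplete it.

Could the readout saturate instead? At 0.6 units per cell, I expect about 45% of cells to be infected. Even if multiply infected cells gave no extra signal, halving the signal would require about 57% inhibition. That raises an EC50 by roughly a third, and similarly for both peptides, so it cannot create a fivefold gap.

I also notice that the analogue reaches only about 70–75% inhibition at the top dose, assuming an ordinary slope. Its midpoint is still bracketed, so the missing plateau affects precision without threatening the order.

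I would conclude that the parent is about fivefold more potent against this virus under these conditions, without toxicity explaining it, and that one or both replaced arginines contribute to activity. That fits a role for positive charge, although this pair alone cannot separate net charge from specific arginine contacts or identify the inhibited step.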